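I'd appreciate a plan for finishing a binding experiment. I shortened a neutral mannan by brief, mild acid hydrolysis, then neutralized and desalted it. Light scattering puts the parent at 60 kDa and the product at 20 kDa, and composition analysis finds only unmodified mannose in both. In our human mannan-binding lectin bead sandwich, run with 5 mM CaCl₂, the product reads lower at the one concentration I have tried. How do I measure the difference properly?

Your present buffer is suitable, and what you need is an ordinary pair of titrations.

Extra calcium conditions become necessary when a mannan is compared with a carboxylated derivative. In that case, 5 mM can understate the charged polymer's relative binding, and higher levels can win back part of the difference. Your composition analysis shows only unmodified mannose in both samples. Hydrolysis has shortened the chains without adding carboxylates, so there is no such reason to run a calcium series.

1. Confirm both stock concentrations by dry mass or a total carbohydrate assay, since desalting can lose material. Work in mass concentration so that you compare equal amounts of sugar.
2. Use one batch of your 5 mM calcium buffer for capture, washing and detection.
3. Make twofold dilutions of both samples from 100 ng/mL. Intact mannan can saturate this kind of readout at a few ng/mL, so continue well below that. Start the product higher if its curve is too weak to overlap.
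4. Run both samples together in replicate, with buffer blanks. Include a control with EDTA in excess of calcium, which should abolish binding.
5. Subtract the blank and choose a signal on the rising part of both curves. Divide the product concentration giving that signal by the parent concentration giving it. A ratio above one means the shortened material is less potent.
6. Check the ratio at two other signal levels. If it varies appreciably, show the curves and give the range. Repeat with fresh dilutions on separate days to estimate uncertainty.

Report the ratio with the buffer and both molar masses, and read it as the effect of hydrolysis on potency in this assay. Shorter chains may be poorer at bridging the capture and detection lectins, so the number does not show that each mannose residue binds more weakly.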